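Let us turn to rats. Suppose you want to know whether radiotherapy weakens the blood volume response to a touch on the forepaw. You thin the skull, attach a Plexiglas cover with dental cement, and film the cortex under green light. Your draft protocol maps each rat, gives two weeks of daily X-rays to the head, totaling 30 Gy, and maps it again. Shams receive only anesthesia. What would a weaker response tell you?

It could mean an injured brain or a poorer view, because those X-rays can degrade the cemented window. Your baseline predates that damage and your shams never receive it, so neither separates the explanations. Reverse the order. Randomize age-matched rats, irradiate one group, and fit everyone's windows after recovery. Then compare groups at equal window ages, letting the unirradiated animals replace the baseline. The warning rests on limited experience in mice. To keep a baseline, you would first have to show that exposed and unexposed windows retain equal brightness and sharpness in living rats throughout follow-up.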